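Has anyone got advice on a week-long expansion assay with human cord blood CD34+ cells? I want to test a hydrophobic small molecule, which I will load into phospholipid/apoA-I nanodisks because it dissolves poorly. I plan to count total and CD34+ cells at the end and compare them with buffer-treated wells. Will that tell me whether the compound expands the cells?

A final cell count reflects everything you added, including the carrier. In mouse LSK progenitors, empty phospholipid/apoA-I disks raise total and LSK numbers over six days, despite no measurable β-catenin rise at 24 hours. That effect isn't established for human cells, so check it in yours.

Make compound-free disks in parallel from identical ingredients, and match disk dose and residual detergent. Run them beside buffer and loaded disks all week. Use absolute total and CD34+ counts. Empty versus buffer reveals carrier activity. Judge your compound by loaded versus empty.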